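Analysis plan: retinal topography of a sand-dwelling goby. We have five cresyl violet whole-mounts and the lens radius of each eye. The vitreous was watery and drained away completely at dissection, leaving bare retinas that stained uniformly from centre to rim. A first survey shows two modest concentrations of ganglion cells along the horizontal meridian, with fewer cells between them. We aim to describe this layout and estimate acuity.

A divided band with a modest peak would be suspect if thick vitreous had remained over the meridian, keeping stain from the densest cells. These retinas were bare and stained uniformly, so we will count them as they are. We will sample about 200 sites each, aim for a coefficient of error below 0.1, and resample the peaks at half the grid size. Acuity in cycles/degree will be √D/(2a), where D is peak cells/mm², a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres. Concentrations that recur across fish will be reported as real.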